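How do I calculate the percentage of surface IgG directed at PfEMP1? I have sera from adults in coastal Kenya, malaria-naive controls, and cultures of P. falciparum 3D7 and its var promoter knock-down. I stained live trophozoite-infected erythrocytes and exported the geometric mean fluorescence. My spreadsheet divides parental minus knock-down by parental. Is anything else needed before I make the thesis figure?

You need a better baseline. The knock-down seems to keep some surface PfEMP1, so your formula probably understates that share by 10–20 percentage points and roughly doubles the remainder. If you can get a matched knockout of the trafficking protein SBP1, use it untreated. Otherwise, strip the knock-down with mild trypsin.

The dose makes this selective. PfEMP1 is generally cleaved at 10 µg/mL, while RIFINs reportedly withstand that but are cut at 1 mg/mL.

1. Test 0, 5 and 10 µg/mL with a few reactive sera. Look for a plateau where both lines approach a similar floor. A higher parental floor suggests incomplete digestion, resistant PfEMP1 or differences in other antigens. If knock-down binding does not fall, no correction is needed.
2. Divide stage-matched pigmented trophozoites of each line into mock and trypsin aliquots.
3. Incubate intact cells in PBS for 15 minutes at 37 °C, with or without TPCK-treated trypsin, normally at 10 µg/mL. Add inhibitor and wash.
4. Verify RIFIN and STEVOR survival by Western blot. Include high-dose trypsin as a cleavage control and an intracellular protein to show that cells stayed intact.
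5. Stain all four preparations together with each serum at 1:10, including naive controls.
6. Subtract uninfected-cell from infected-cell geometric mean fluorescence. Retain sera whose mock parental value exceeds the naive mean plus three standard deviations, then subtract each preparation's naive mean.
7. Label mock parental P, mock knock-down K and digested knock-down (or knockout) T. **Plot (P − T)/P for PfEMP1 and T/P for other antigens.** Report (P − K)/P as a conservative estimate and (K − T)/P as estimated leftover PfEMP1 binding.

Validation is sparse, and the leftover protein is inferred. Digestion will not work for resistant variants, including some VAR2CSA types. Either baseline might also lose other antigens, inflating the PfEMP1 share, and the remainder cannot be assigned specifically to RIFIN or STEVOR.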